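A day after infecting cells with Chlamydia, an experimenter draws off the old medium and adds fresh medium containing a test compound. The aim is to reduce the methyl tags that infection adds to DNA-packaging proteins. But fresh medium alone lowers them, possibly by feeding the enzymes that strip them off. In general, when a control achieves part of the intended result, less remains for a treatment to demonstrate.

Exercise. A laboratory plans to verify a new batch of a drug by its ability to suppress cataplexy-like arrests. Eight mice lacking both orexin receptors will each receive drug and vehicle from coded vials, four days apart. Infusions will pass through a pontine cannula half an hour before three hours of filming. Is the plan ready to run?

Solution. The act of dosing is considerable, and nothing in the plan measures its effect, so it could exhaust the signal unnoticed. Implantation and infusion match the medium exchange, while arrests match the tags. If vehicle sessions are already quiet, a potent batch will fail its check.

The analogy cannot tell us how much is lost. In the cells the loss is partial, but in these mice the limited evidence points to about 95%. Expect around 0.6 arrests per session after pontine vehicle, compared with a normal twelve or so after intraperitoneal saline. Eight mice might reveal a very large increase, but detecting a halving would take over eighty.

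The plan is therefore not ready. If the drug works systemically, verify the batch intraperitoneally in unoperated mice. Otherwise, count arrests before surgery, after recovery and after vehicle, and find out whether habituation or longer recovery gives a usable control rate before judging the batch.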